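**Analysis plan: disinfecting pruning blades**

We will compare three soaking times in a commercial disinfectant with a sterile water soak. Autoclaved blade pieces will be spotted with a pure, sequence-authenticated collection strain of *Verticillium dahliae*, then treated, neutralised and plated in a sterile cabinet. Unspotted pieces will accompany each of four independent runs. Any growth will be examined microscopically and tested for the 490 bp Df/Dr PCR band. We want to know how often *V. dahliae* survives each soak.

A hasty report might set aside band-positive colonies as unconfirmed, which would undercount survivors and flatter the disinfectant. That caution belongs to cultures of unknown identity, such as those from field plants. There, the lookalike *Gibellulopsis nigrescens* shares hosts and can give the same Df/Dr band, as can *V. isaacii* and *V. longisporum* A1/D1, so a name requires an ITS sequence placed among reliable references.

Here the steel starts sterile and receives a single strain whose identity is already established by sequence. Those other fungi have no source in the experiment. Morphology and the band are adequate to recognise the returning strain, and the analysis will proceed without sequencing the colonies.

1. We will assign pieces to treatments at random within each run and code the plates so that the reader does not know the soaking time.
2. A run will be accepted if its unspotted pieces yield nothing and its water-soaked pieces yield the fungus. A neutraliser control must show that carried-over disinfectant does not suppress growth. Failed runs will be repeated.
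3. All plates will be incubated for the same preset period, long enough for injured spores to grow.
4. Every PCR batch will include DNA from the starting strain and a no-template reaction, and will be repeated if either misbehaves.
5. A piece will be scored positive when it yields a colony with the expected appearance and the 490 bp band. Pieces without growth will be scored negative. Discordant colonies will be retested, and visibly contaminated plates reported separately.
6. Recovery will be calculated as positive pieces divided by evaluable pieces, with exact 95% binomial intervals. Each soak will be compared with water using an exact test stratified by run.

Positive pieces will be reported as carrying surviving *V. dahliae*. Where nothing grows, we will give the upper confidence limit for recovery.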